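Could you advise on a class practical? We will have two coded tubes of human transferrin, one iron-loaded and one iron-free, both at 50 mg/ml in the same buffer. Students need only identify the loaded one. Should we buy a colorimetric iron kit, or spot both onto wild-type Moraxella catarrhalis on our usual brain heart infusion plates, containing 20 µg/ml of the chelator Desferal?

Your plates report growth without revealing how the iron got in. That misleads when someone credits one route while another is doing the work. Indeed, at this Desferal level, cells without the transferrin receptor TbpA still grow on transferrin, probably on iron that it releases. Anyone studying the receptor would need a concentration at which that mutant fails.

Your students, however, are asking which tube contains iron. Whether it enters through the receptor or escapes first, only the loaded sample can supply it. Use your usual plates, spot 5 µl from each tube, and have them pick the sample that supports a patch.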